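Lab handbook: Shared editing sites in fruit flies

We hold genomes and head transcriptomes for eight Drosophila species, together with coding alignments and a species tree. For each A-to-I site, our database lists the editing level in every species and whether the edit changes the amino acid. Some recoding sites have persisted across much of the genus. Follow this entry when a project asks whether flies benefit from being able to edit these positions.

Keep sites that restore an ancestral amino acid. Their history shows that G was once tolerated, which is expected whether editing is useful or merely compensatory. Instead, test the null hypothesis that every site simply prefers A or G. Work on one ancestor-to-descendant path at a time.

1. Call ancestral editing without the tested descendant, because substitution to G erases the evidence. Require editing in two other species, at least one descended from that ancestor, and average their levels. Omit the tested species from conservation filters too.

2. Count nonsynonymous and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw). Weak sites supply a baseline assumed to prefer A.

3. Calculate NA = S × Nw/Sw and NG = N − NA. If stronger unwanted editing is purged at least as efficiently, at most NA strong sites prefer A, so at least NG must prefer G.

4. Measure background nonsynonymous and synonymous A-to-G rates (RN, RS). Use ancestral adenosines retained in two other species, so that selection of sites matches step 1.

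5. Compare observed substitutions at strong recoding sites with NA × RN + NG × RS. This is a minimum, because a favoured G should fix at least at the neutral rate.

6. Simulate repeatedly to capture sampling error. Draw all editing and substitution rates from normal distributions with binomial variances, then NA and both substitution counts from Poisson distributions. P is the fraction of totals at or below the observation.

7. Estimate the adaptive fraction by removing a never-substituting share of N until the simulated median matches the observation.

Labs disagree about the outcome in cephalopods, and it is not established for flies. Vary species sampling and the ancestral calling rule separately, then trees and thresholds. Because edited genes may evolve slowly, recompute backgrounds within them, over 200 bases from recoding sites. Overlapping paths are not independent, and few sites or short branches give little power. A deficit supports adaptation only for shared, strong sites collectively.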